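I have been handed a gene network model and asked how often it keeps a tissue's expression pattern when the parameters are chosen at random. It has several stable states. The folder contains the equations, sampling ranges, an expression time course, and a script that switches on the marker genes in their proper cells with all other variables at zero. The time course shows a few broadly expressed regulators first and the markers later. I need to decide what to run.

What catches my eye is that those broad regulators precede the markers, yet the script starts them empty. While they catch up, cells could settle into wrong fates, perhaps shrinking my success fraction several-fold.

For each parameter set, I'll isolate their subnetwork with the later genes off, find where its derivatives vanish using a root finder, and put those values wherever the data show expression. Then I'll seed the markers. I can't know the size of the effect in this model beforehand, so I'll run both starts on matching sets and report both.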